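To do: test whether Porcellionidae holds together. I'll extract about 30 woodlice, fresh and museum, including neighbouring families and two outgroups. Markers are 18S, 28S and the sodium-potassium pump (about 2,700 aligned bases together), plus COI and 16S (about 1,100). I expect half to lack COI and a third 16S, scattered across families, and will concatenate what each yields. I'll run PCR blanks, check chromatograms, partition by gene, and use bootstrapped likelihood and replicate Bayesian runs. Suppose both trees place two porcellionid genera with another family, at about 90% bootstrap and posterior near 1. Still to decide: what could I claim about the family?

I'll start with what the specimens have been through. Old ethanol, and any formalin, leaves DNA fragmented or damaged, which mostly gives failed PCRs or scattered errors. Shared jars, forceps and extraction reagents can also carry foreign DNA, which conserved primers may amplify in preference to a degraded template. PCR blanks won't reveal contamination from a jar. Still, moving two genera convincingly into another family would take clean sequences from the wrong woodlice, probably at several loci. That is unlikely, and it would usually show up as near-identical sequences or conflicting gene trees.

Next I wonder whether the mitochondrial genes could distort the tree. COI third positions may well be saturated at this depth, and many specimens will lack COI or 16S. But about 70% of my alignment is nuclear, the gaps are scattered across families, and partitioning allows the fast genes their own rates. Likelihood treats missing bases as unknown, so shared absence isn't itself evidence of kinship. To create this grouping, mitochondrial bias would have to point consistently one way and outweigh the nuclear signal. Reduced resolution is much more likely than a false clade at 90% bootstrap.

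Finally, woodlouse 18S and 28S have length-variable regions where poor alignment can manufacture similarity. It would have to be concentrated in these same genera to explain the result, and I have no particular reason to expect that. Rerunning with nuclear genes alone and ambiguous regions removed is a cheap confirmation.

I could therefore claim good support that Porcellionidae, as currently defined, is not monophyletic, because those two genera are closer to another family than to the remaining sampled porcellionids. The family name would stay with the lineage containing Porcellio. I'd propose the two genera as candidates for transfer, leaving formal changes until their type species and morphology have been examined.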